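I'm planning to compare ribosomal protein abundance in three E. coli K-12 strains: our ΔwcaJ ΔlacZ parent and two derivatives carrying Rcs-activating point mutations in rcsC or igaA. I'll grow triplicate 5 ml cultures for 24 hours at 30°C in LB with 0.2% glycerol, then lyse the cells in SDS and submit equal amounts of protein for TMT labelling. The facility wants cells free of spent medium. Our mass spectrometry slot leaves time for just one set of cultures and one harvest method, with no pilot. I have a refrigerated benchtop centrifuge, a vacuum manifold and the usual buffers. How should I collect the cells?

With Rcs switched on, the obvious worry is colanic acid, which can make cultures slimy and pellets loose, particularly at 30°C. But both derivatives come from your ΔwcaJ parent, and WcaJ performs the first step in building that polymer. They can induce the capsule genes without making capsule, so I expect all three strains to pellet normally.

Speed is the next consideration. Filtration helps when the target changes within seconds, as metabolites or ribosome positions do. Ribosomal protein abundance in a 24-hour culture changes over hours, and more slowly still in the cold, so a half-hour harvest should barely affect it. Any ribosomes that dissociate or dimerise still deliver their proteins to an SDS lysate.

Filtration also has a cost here. Each culture should hold around twenty billion cells, enough to bury a standard membrane dozens of layers deep, making washing slow and recovery uneven. A centrifuge handles all nine together. Rcs activation might alter the envelope, but gentle washing in isotonic buffer is unlikely to cause appreciable lysis.

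That leaves carryover. LB starts with roughly 15 mg of peptides and other solids per millilitre, so 50 µl left on a pellet could contribute nearly a milligram, against a few milligrams of cell protein. Two 1 ml washes, each diluting that about twentyfold, bring it down to micrograms. PBS suits this because it adds no amines to compete for the TMT reagent.

I would chill the cultures and spin them together at about 4,000 to 5,000 g for ten minutes at 4°C. Resuspend in 1 ml of ice-cold PBS, transfer to microtubes and spin again, then repeat the wash, remove all liquid and freeze the pellets for SDS lysis. Before discarding the first supernatants, check that they are clear and the pellets compact, spinning all nine longer if any are not. I am confident enough in this to use it without a pilot.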